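On an agar plate lying flat in constant light, a seedling mildly deficient in the hormone auxin grows a nearly normal root. Grown upright, with three dark days and then four light ones, its root wanders and the tip degenerates. The reason is unknown, but the implication is general: a normal appearance vouches only for the conditions in which it was seen.

**Worked case**

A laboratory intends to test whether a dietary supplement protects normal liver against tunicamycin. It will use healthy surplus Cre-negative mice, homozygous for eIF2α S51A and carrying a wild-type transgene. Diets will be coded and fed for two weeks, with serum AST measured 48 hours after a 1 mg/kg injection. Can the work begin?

These mice, too, have been passed as normal in forgiving surroundings, where a partial defect costs nothing. Routine housing is their flat plate, and endoplasmic reticulum stress their upright one. The botanist wants to expose the defect, whereas this laboratory would do so unwittingly, and might reject a useful supplement for failing to save unusually fragile livers.

Despite restoring everyday health, the transgene can fail lethally at this dose. Liver eIF2α mRNA can be ninefold normal while protein is only 1.4-fold, probably leaving too little of the wild-type form. Such mice should be handled as possible partial loss-of-function mutants. Substitute Cre-negative heterozygous littermates, which retain an endogenous wild-type allele, in both diet groups, and pilot the full 48 hours with frequent checks and humane endpoints.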